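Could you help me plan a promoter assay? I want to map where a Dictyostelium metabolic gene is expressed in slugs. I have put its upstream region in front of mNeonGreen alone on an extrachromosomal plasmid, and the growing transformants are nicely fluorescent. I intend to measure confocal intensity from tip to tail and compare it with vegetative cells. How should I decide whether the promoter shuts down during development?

Most people would image this line and read dim slugs as a silenced promoter. Here that could mislead you. Standalone mNeonGreen has a free C-terminus, and in that form it can lose most of its fluorescence by the slug stage even with an active promoter. Degradation is the suspected cause.

Replace it with Achilles, which you can image using 488 nm light and a GFP emission filter. Putting mNeonGreen ahead of a partner is an option for fusions, but your reporter stands alone.

Also make a coaA-driven Achilles reference in the same backbone. At fixed settings, image growing cells and the front and rear of roughly ten slugs per line, without unlabeled cells. Subtract background, then divide median slug intensity by median growing-cell intensity. A ratio well below the reference suggests reduced promoter activity, which you should confirm by measuring the transcript.

The evidence for mNeonGreen fading is narrow and laboratories disagree, so include your original line. If it retains far less than Achilles under your promoter, suspect the fluorophore.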